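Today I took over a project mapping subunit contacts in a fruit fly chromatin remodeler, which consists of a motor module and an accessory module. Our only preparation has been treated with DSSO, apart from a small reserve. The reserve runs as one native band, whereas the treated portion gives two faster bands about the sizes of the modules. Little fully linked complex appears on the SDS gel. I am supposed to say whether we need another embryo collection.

I cannot tell from these gels. The modified modules might stay together in solution and part only during electrophoresis. Their poor linking could simply mean a small or lysine-free contact, which more reagent would not fix.

I will run both portions, similarly concentrated, over one size-exclusion column in physiological buffer, choosing a resin that resolves the complex from modules and aggregates. Any well-separated treated peak eluting with the intact reserve goes to digestion. The breakup could still be real, but I will request embryos only if too little intact complex comes back.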